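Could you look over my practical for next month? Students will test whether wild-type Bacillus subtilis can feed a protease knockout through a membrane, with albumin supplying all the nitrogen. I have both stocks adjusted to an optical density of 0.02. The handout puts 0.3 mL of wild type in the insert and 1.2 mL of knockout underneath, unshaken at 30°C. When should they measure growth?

Change the handout first, so that the wild type goes underneath.

The knockout's starting share is its density times its volume, divided by the sum of those products for both strains. Yours is 1.2/(1.2 + 0.3), or 80%. At that share, students may see no growth on either side, probably because the knockout takes nutrients that the wild type needs to multiply and make more enzyme. Reversing the strains gives 20%, where both should grow.

Allow nine days initially, but keep reading each pairing until it levels off. Include wild type opposite sterile medium to distinguish suppression from dilution. Also run the pairings on glutamate, where both strains should grow in about three days.

Rehearse before the class, because the Bacillus threshold rests on limited evidence and laboratories using other organisms get mixed results. Some mixtures simply finish late, and some surpass pure producers. Keep one arrangement, try 0%, 20%, 50% and 80% knockout by adjusting densities, and repeat at several albumin concentrations. Choose the class conditions from the final total yields.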